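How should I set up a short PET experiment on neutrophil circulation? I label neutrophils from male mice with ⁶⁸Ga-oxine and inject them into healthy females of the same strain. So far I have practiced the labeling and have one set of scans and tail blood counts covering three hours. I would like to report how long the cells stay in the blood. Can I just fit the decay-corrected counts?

Those counts include gallium released by dying cells, which keeps circulating and can make the neutrophils seem to linger. A free-gallium control reveals this background but cannot remove it, so give a chelator that gets the metal excreted.

For ⁶⁸Ga, give deferiprone at 26 mg/kg by gavage 30 minutes before the cells, under your animal approval. Dosing is three times daily until the last scan, so one dose covers your session. Deferoxamine is the choice for ⁸⁹Zr, but it works less well for gallium.

First check that live neutrophils retain label equally in deferiprone and buffer over three hours, with detergent-lysed cells as a release control. Keep a labeled-cell group without chelator to estimate the removable background, and give free gallium with and without chelator to see what remains.

The evidence is limited to small mouse experiments, so validate your blood curve with Y-chromosome qPCR. Convert it to percent injected dose per gram as 100 × cells per gram ÷ cells injected. The ratio of the areas under the two curves should approach one. Good correlation alone can hide a severalfold error.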